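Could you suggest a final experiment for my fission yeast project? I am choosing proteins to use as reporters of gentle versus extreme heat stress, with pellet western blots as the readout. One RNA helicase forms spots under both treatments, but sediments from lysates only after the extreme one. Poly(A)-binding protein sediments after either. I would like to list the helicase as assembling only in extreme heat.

Those spots may be losing the helicase during lysis, even while poly(A)-binding protein stays pelletable, so your assay could be ranking stability. Repeat it with half of each culture crosslinked straight after stress. Use 1% formaldehyde for one hour on ice, then 0.1 M glycine, and wash before lysing. Heat the fractions in sample buffer at 95°C for 20 minutes. A pellet-to-supernatant ratio above that of fixed unstressed cells supports assembly under gentle heat too. These conditions come from limited budding yeast work, so confirm that a cytosolic enzyme remains soluble.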